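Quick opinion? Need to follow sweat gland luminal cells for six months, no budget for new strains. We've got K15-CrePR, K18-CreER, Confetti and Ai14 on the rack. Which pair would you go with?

I'd go with K18-CreER and Ai14. K18 is the safer luminal driver, since K15-CrePR also labels myoepithelial cells when induced in adults, and Ai14 is bright and recombines readily.

Start with 2 mg tamoxifen intraperitoneally daily for three to five days in adults. Collect a baseline two weeks after the last dose, staining for K8 and SMA (in far-red) to confirm specificity. Keep oil-only Cre-positive littermates for the full six months, because Ai14 can accumulate uninduced labeling, and house them separately to prevent tamoxifen transfer. If K18 labels poorly, try K15-CrePR with RU486 on postnatal days 5 to 9, when it appears luminal-selective. That may not hold in every lab, so check at day 22.

Confetti with K18-CreER is better if you need to distinguish neighboring clones, though labeling will be much sparser and imaging harder. For simple clone sizes, try Ai14 with a single low dose first.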